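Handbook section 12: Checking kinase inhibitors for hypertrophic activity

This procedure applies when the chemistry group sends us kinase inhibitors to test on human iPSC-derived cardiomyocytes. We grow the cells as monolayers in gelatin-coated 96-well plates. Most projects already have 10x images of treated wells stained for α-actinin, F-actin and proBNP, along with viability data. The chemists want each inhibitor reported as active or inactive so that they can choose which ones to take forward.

1. **Decide every inhibitor by qPCR for NPPA and NPPB.** Both proBNP staining and 10x morphology can miss compounds that raise these transcripts two- to fivefold. If you confirm only the imaging hits, those compounds stay lost.

2. **Treat cells aged at least 30 days for 24 hours without serum.** Use nontoxic doses so that injury does not confuse the response. Check RNA yield beforehand, because small wells may give too little.

3. **Run vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1.** Endothelin-1 is strong enough to pass in an insensitive assay. Bryostatin-1 shows whether you can detect a moderate response.

4. **Quantify both genes, since weak agonists may move only one.** ΔCq is the target Cq minus the mean Cq of ACTB and 18S. Fold change is 2^−(ΔCq treated − ΔCq vehicle).

5. **Use independent differentiations as your n, ideally four or five.** Average technical replicates first, because they do not capture variation between batches.

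6. **Derive the hit threshold from vehicle variability.** A starting value of 1.5-fold is convenient but unvalidated. Report "inactive" only if both controls respond and the upper confidence limits for both genes lie below the threshold. Retest ambiguous inhibitors.

7. **Keep images as supporting evidence.** Score perinuclear proBNP at 24 hours, with brefeldin A for the final three to block secretion. Measure cytoskeletal area and intensity at 48 hours. Images may exclude an inhibitor only if they reliably detect bryostatin-1.

8. **Do not fail a plate for lack of enlargement.** Even endothelin-1 can leave cell area unchanged and reduce detected fiber area by about a fifth, while brightening the staining by about a third.

This guidance rests on a single human line, and the fiber decrease is less certain for α-actinin than for F-actin. Pilot both controls in each new line. Sparser or older cultures, longer exposures or confocal volumes may reveal growth, which raised transcripts alone do not prove.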